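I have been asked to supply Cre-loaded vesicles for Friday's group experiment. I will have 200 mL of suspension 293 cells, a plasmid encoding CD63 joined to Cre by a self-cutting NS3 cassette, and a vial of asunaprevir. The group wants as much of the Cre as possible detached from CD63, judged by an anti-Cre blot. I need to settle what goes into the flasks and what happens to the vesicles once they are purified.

My first instinct is to hold the protease off with the drug and then warm the clean vesicles. That would leave me with tethered Cre. Vesicles made under asunaprevir contain barely any cleaved cargo, and up to three days at 22 or 37°C brings no appreciable gain. Without the drug I can expect cleaved Cre and some remaining fusion, which warming won't appreciably reduce either.

So I will transfect in serum-free medium with no inhibitor and collect at 48 hours. Differential centrifugation, iodixanol flotation and the PBS wash will all be at 4°C.

I need two small side cultures. One gets 3 µM asunaprevir to mark the fusion near 100 kDa, against cleaved Cre near 38 kDa. The other expresses unanchored Cre, which should appear in cells only. If it turns up in vesicles, I will suspect passive loading or contamination.

I will report the lower band as cleaved Cre, without claiming it is free inside, since cutting could occur during isolation or lysis. The main batch gets no drug and goes straight to −80°C until Friday.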